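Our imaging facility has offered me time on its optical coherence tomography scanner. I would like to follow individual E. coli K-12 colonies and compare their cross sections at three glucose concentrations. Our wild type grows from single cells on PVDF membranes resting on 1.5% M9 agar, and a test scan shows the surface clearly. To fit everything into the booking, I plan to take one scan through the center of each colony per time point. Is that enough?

One section represents a colony only if the colony is axially symmetric, and yours may not be. Firm agar seems to rule out swimming, but cells on top of a membrane can still move using their flagella. Colonies grow unevenly, so your result would depend on how the dish was turned.

Make a ΔfliC derivative, which lacks flagellin, and use it at every glucose concentration. That deletion is enough for reproducible symmetry. Keep phase-variable genes such as flu and fimA, whose loss could change the profile.

Spend your first session scanning wild-type and ΔfliC colonies at 24 hours along several directions. The evidence covers just one strain, membrane and medium, so do this at each concentration. Switch to single sections only when the ΔfliC footprints are circular, the directions agree, and independent colonies overlay.

In the main run, start from well-separated single cells, hold agar volume and colony age constant, and extract height, width and local slope. If your interest turns to structures that require flagella, this strain will no longer be suitable.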